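Dear student,

Even at pH 11.2, carbonate fails to strip all the soluble casein from milk-secreting organelles. The remainder, possibly aggregated or caught inside vesicles, floats with their membranes and gets labelled membrane-bound, although it need not be attached at all.

Surveys of fungus-farming ants can go similarly astray. An extract of the whole insect contains gut bacteria almost indistinguishable from those sought on its exterior, inflating the list of exterior carriers. Both errors turn "recovered together" into "located together".

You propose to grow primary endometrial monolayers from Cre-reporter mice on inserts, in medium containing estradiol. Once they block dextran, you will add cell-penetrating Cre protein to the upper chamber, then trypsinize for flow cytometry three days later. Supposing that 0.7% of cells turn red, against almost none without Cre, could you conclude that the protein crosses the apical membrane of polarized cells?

Trypsinizing an insert is your version of grinding the ant. Any unpolarized cells lying on the sheet will accompany it, as casein accompanies membranes, and the dextran test won't have warned you. I don't know that your cultures have them, but a few receptive ones could explain every red event. You could conclude that Cre entered some cells, while entry into polarized ones might be much rarer, or nil.

Keep the inserts whole, stain nuclei, ZO-1 and E-cadherin, and section optically at 1 µm or less. Locate every red cell in orthogonal views, counting those within the junctional belt apart from those above it. Then allow for something neither comparison would predict: epithelia can expel cells within a day or two of entry. Before writing off the overlying positives, compare overlying cell numbers on untreated inserts, fix some inserts on the first and second days, and look for red cells in apical washes.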